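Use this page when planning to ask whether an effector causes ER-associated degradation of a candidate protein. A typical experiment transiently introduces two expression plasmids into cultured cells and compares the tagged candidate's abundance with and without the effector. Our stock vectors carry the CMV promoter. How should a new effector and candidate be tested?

A strongly expressed substrate can bind its effector and still remain largely stable, making a sensitive protein appear resistant. This is known qualitatively for US11 and MHC class I in HeLa cells, so check for it in other systems.

1. Titrate the candidate plasmid at the standard amount, a fifth and a twentieth, with and without fixed CMV-driven effector. A rising fractional loss shows that expression was too high to reveal the effect.

2. Balance DNA with promoterless filler to keep transfections comparable, and include a known sensitive substrate to show that the assay works.

3. Default to the lowest candidate level you can measure reliably, where masking is least likely. A CMV design already giving strong, specific degradation can stay.

4. Normalize to an unrelated protein with the same tag, to discount general changes in expression.

5. Run a pulse-chase, because abundance alone does not establish turnover.

6. Accept resistance only when the candidate survives at reduced expression per cell, the sensitive substrate is degraded, and the chase shows no effect of the effector.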